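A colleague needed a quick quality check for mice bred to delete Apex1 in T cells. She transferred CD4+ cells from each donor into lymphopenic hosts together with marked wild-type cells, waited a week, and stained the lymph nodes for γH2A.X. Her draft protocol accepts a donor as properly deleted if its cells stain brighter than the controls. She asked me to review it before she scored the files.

Equating brighter staining with poorer repair is customary, but here it would reject good knockouts. Healthy dividing T cells are already strongly γH2A.X-positive, reflecting replication and repair signaling. Without Apex1, cells cut fewer abasic sites, divide less and die more, so expect them to stain below wild type while lesions accumulate. She should confirm deletion by genotyping or immunoblot, measure abasic sites with an aldehyde-reactive probe, and assess apoptosis with annexin V. Findings differ between labs, so she should also check the staining direction in confirmed knockouts.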